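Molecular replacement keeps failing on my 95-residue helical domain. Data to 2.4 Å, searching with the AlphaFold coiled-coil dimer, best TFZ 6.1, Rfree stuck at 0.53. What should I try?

Try ARCIMBOLDO_LITE in coiled-coil mode, starting with about four ideal helices of 18 to 25 residues. Your current solution is almost certainly wrong, probably because the model's bend, register or topology differs from the crystal's.

- In parallel, give Phaser single helices or half-chains with uncertain ends trimmed. Let them pack independently, since the chain could form a hairpin.
- Check for twinning, translational NCS and anisotropy in Xtriage, reconsider the copy number, and search all space groups in your point group.
- Judge hits by whether rebuilding takes Rfree below about 0.40 and reveals side chains, because misplaced helices can score well.

If that fails, try AMPLE, then SAD with selenomethionine or a quick soak in 0.5 M sodium iodide.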